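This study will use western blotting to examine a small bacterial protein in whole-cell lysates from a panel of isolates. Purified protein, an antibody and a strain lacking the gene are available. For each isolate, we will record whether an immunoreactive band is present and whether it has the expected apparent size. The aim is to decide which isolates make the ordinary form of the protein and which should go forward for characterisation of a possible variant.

Band position will be scored against purified protein mixed into target-negative lysate. In E. coli, the fimbrial subunit CfaB consistently runs higher in whole-cell lysate than when purified, and mixing the standard into lysate brings it to about the native position. Whether our protein behaves this way is unsettled, so we will control for it from the first gel, at the cost of one lane and a little standard. Scoring against pure protein alone could classify ordinary protein as a variant throughout the panel.

Samples will be prepared as follows.

1. We will suspend the test isolates and the strain lacking the gene in the same buffer at the same cell density. This matching matters most, because it accounts for a shift whether it arises from cell contents, buffer or total load.
2. We will add purified protein to one portion of the negative lysate, starting at 500 ng per lane. Because that lysate lacks the target, native protein cannot be mistaken for the standard.
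3. We will prepare the same amount of purified protein without lysate, and keep a portion of negative lysate without added protein to reveal background bands.
4. We will mix each sample 1:1 with 2x Laemmli buffer and load equal volumes, with the two standards side by side on each gel.
5. After transfer and probing, we will set aside bands also present in the negative lysate and compare each remaining test band with both standards.

Alignment with both standards will mean that the pure standard suffices for this system. Alignment with the mixture alone will mean that the sample accounts for the offset and that the matched reference must be retained. Either result will be scored as the expected size.

Mixing does not remove real added mass, such as a tag or an uncleaved signal peptide. Only isolates whose bands remain offset from the mixture will go forward for investigation of processing, tags and antibody specificity.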